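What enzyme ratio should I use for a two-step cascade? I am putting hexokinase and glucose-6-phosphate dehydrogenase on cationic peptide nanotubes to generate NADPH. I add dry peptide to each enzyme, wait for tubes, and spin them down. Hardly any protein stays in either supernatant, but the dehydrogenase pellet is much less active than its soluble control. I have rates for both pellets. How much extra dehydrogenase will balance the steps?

Best answer: Hold off on setting the ratio, because your preparation may have created the bottleneck. The empty supernatant argues against poor capture. Your dehydrogenase met plenty of peptide monomer, which can be inhibitory even where completed tubes are benign. Since powder sometimes assembles during storage, a ratio tuned today could also fail with another bottle.

This is known for RubisCO and may not apply to yours. Run each enzyme by itself, with just-dissolved peptide, and with an equal dose of purified tubes. Also check for precipitation with a five-minute spin at 8,000 g.

If monomer is responsible, briefly sonicate 10–20 mM peptide in buffer alone and leave it on the bench for three days. Pellet the tubes (about 400,000 g, one hour, 4 °C), throw away the liquid, and resuspend in new buffer. Then bind each enzyme separately for 16–20 hours at 4 °C and pellet again.

Measure units per milligram for both new preparations. For equal capacities, the mass of dehydrogenase preparation per mass of hexokinase preparation is the hexokinase value divided by the dehydrogenase value.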